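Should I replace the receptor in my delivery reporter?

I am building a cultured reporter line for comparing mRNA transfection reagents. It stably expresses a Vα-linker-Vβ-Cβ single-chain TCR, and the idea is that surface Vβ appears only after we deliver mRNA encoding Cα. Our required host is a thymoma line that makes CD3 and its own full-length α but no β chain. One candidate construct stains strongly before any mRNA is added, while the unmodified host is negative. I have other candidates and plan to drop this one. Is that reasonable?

Yes. If the staining repeats, it is a sound reason to drop this construct from your reporter.

Rescue by a lone α can mislead when a cell line stands in for normal T cells. Those cells have β chains that capture α, and a codelivered Cα competes for the single chain. Leaving both out overstates mispairing, so a construct intended for that setting should be judged with the competitors restored.

Your host, however, makes α and no β, and it is the cell you will actually use. Its resting state also lacks the separate Cα by design. No competitor is missing from your test, so the staining is the real background of your assay. Adding β for the evaluation would describe a different cell.

Choose among the candidates in the ordinary way:

1. Introduce each into the host at comparable expression, using a linked marker if you have one.
2. Prepare unmodified host, untreated reporter, reporter given irrelevant mRNA, and reporter given Cα mRNA by a reliable delivery method.
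3. Stain for each construct's Vβ with titrated antibody at a fixed time after delivery, and gate on live single cells.
4. Record median fluorescence, and compare the Cα sample with the irrelevant-mRNA sample. Check how far the distributions overlap as well.
5. Repeat on separate days, and favor low resting staining with an induced increase well beyond replicate variation.
6. Titrate the mRNA on the best candidate to confirm a useful response across your working range.

You do not need to determine whether the host α lends only its constant domain or also displaces Vα, since either produces unwanted surface Vβ. Be prepared for the other candidates to stain too, because lone α chains commonly rescue this format. If none gives enough separation, knock out the host α or choose another reporter. This decision says little about how the same constructs would behave in normal T cells.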